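# Mapping MarR operators by SPR when the protein contains cysteine

## Oxidized protein can hide the operator

In surface plasmon resonance (SPR) with tiled DNA probes (ReDCaT), expect oxidized ForJ, a *Streptomyces* MarR-family repressor, to give very strong signals on every probe across a promoter. This expectation rests on bench experience. Its specific sites appear only with a reductant, 1 mM DTT. Standard HBS-EP+ buffer contains no reductant, so the usual screen can wrongly suggest that there is no sequence preference.

Oxidation converts ForJ dimers into a species of twice the mass, probably through the single cysteine in each monomer. Such multimers might inflate the SPR response, but this has not been shown. Oxidized protein may instead bind DNA more tightly and nonspecifically, which could matter in cells. Either way, map the sites with DTT and study oxidized binding separately.

## Screening with DTT

1. Purifying with 1 mM TCEP is workable, but do not rely on it to replace DTT in the assay.
2. Include fresh 1 mM DTT from the first screen, even for a protein with only one cysteine. Add it to HBS-EP+ for both running and dilution.
3. A workable screen uses 10, 100 and 1,000 nM protein, with 60 seconds each of binding and dissociation at 50 µL/min. Keep the highest concentration, because specific binding can be weak, with a KD of a few hundred nanomolar.
4. Normalize late, reference-subtracted responses as %Rmax = 100 × response/Rmax. For one dimer per probe, Rmax = captured DNA response × (dimer mass/probe mass) × 0.78.
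5. Align positive probes to find the shared site. A negative probe does not rule out binding in cells.

## When every probe responds

Rerun the tiled probes with one protein batch, with and without DTT. If DTT leaves discrete sites, map with it. If all still bind, try dilution, salt or competitor, and look for aggregation. If none binds, try more protein and consider that binding may require oxidation. If you cannot compare, use DTT.

## Beyond ForJ

Whether the effect extends to other cysteine-containing regulators or other binding assays is not established, nor is whether salt or competitor would work as well as DTT. Some MarR proteins behave the opposite way and release DNA when oxidized.

If your protein has no cysteine or already gives discrete sites in standard buffer, use the usual protocol. Otherwise, start with 1 mM DTT.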